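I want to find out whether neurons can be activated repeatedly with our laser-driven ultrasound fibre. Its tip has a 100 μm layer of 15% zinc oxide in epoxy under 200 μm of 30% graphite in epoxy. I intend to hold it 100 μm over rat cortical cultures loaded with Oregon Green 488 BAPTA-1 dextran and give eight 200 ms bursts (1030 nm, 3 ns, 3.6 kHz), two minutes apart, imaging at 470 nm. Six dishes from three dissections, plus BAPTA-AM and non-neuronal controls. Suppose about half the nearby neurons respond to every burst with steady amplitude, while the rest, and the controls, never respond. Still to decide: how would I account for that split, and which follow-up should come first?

The obvious reading is that the fibre repeatedly activates a stable subset of neurons, while the rest are below threshold. The stimulus weakens steeply with distance from so small a tip, and neurons differ in excitability and channel expression. The silent controls support a real, neuronal calcium signal.

Could leaked laser light be selecting the responders instead? A substantial fraction would have to cross the coating. Graphite absorbs near-infrared light within roughly a micrometre, so 200 μm at 30% loading is effectively opaque. These neurons also have no opsin, and the dye does not appreciably absorb at 1030 nm, so a trace of leakage would do nothing.

The first follow-up should be to map responses against distance, then move the tip and stimulate the same field again, finishing with high potassium to confirm that silent cells are loaded and excitable. If responses follow the tip, position explains the split. If the same cells respond at matched distances, intrinsic sensitivity does. The reading of repeatable activation in a subset holds.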